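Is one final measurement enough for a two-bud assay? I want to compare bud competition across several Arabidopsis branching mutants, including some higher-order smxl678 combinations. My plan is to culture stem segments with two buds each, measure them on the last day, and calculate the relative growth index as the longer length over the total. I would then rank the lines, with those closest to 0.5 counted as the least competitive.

That ranking is unsafe wherever a branch might finish growing before you score it. In SIP1pin1smxl678 explants, one bud often dominates, stops, and is followed by the other, so the index ends low despite the early dominance. The same handover occurs in brc1brc2smxl678. How far it extends to other combinations is not established, but any that share it would look more evenly growing than they were.

Measure both buds every day for 10–12 days, or 19 for slow lines. Calculate the index only for explants with an active bud, meaning growth above 2.5 mm/day, and give the percentage active separately. For each explant, plot top length against bottom length and connect the days. A diagonal means simultaneous growth, a track along one axis means dominance, and a track that leaves an axis for the diagonal means a handover.

Keep the endpoint index for lines that score near 1 or show no handovers. For the others, publish the tracks beside the index and do not rank them as weak competitors on that number.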